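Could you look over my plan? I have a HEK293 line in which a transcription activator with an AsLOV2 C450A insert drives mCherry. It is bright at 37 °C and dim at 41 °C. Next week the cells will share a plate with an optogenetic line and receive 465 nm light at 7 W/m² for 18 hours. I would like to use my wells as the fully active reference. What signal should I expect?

Plan for low expression, and keep your fully active reference on a separate dark plate. C450A prevents the flavin photoadduct, which protects against brief handling light, but hours of blue light can still switch the domain.

Your dose is irradiance times duration: 7 W/m² × 64,800 s, or about 450 kJ/m². Around 350 kJ/m² delivered overnight is enough to turn off bacterial insertion hybrids. Whether mammalian cells behave alike is not established, so run a pilot.

1. Prepare plates for 37 °C darkness, 37 °C with the full illumination, and 41 °C darkness.
2. Put the hybrid, the activator without its insert, and cells without activator on each.
3. Measure the medium temperature, since lamp heating could also lower output.
4. Normalize fluorescence to cell number, then divide the 37 °C dark value by each treated value.

Use your heat response as a first guess at the size of the drop. If the illuminated hybrid approaches background at a true 37 °C while the insert-free activator stays bright, light is switching it.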